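Dear student,

When bacteria carrying a jumping gene die out before induction, it's tempting to acquit the enzyme that moves it, since that was switched off. Yet a trickle of a hyperactive enzyme is probably enough to wreck the plasmid or essential genes. A small fraction of something powerful can still have large effects. Keep that in mind for your project.

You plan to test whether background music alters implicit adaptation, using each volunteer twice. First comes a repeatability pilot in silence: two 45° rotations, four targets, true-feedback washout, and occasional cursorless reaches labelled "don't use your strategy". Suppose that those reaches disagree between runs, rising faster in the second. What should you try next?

You might acquit strategy because your label turned it off. But the label, like the bacterial switch, probably leaks, and what it holds back is much more powerful the second time, when volunteers recall their aim at once. Even a constant leak would then make implicit learning seem faster, favouring whichever listening condition came second. The geneticist can choose a weaker enzyme. You can go further and remove the reason to aim.

Try clamping the cursor 15° off target for 80–100 cycles per run. Tell volunteers that they cannot affect its direction and must always reach straight. Finish with ten no-feedback cycles, checking that aftereffects approach late learning and that nobody reports re-aiming. Wash out with a reversed clamp, then at least thirty true-feedback cycles.

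The second run may now be a few degrees smaller, because washout feedback itself dampens adaptation. Before blaming repetition or music, compare it with newcomers given the same amount of true-feedback practice.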